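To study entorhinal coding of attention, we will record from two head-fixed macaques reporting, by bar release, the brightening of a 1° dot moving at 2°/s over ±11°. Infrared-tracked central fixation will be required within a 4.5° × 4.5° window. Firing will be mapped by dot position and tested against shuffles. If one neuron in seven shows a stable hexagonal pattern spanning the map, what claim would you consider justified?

You could claim that a minority of entorhinal neurons carry a grid-like representation of the attended dot's location during central fixation. One in seven is roughly three times the yield expected at a 5% shuffle threshold, which is convincing with a hundred or so cells, and stability adds support.

Could small eye movements following the dot produce the pattern? Gaze is confined to ±2.25° while the dot covers ±11°, so even tracking that filled the window would require a gaze grid about five times finer than the observed one. Ordinary fixation drift would require a far finer grid still. Gaze is therefore an implausible source of hexagons spanning the map.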